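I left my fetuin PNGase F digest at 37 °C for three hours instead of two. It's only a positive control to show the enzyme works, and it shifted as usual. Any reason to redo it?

No, there's no reason to redo it. Three hours at 37 °C is well within the normal range for PNGase F, and digests are routinely left overnight. The usual shift shows that the enzyme works, which is all you needed from this control.

Just note the actual time in your notebook and carry on.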